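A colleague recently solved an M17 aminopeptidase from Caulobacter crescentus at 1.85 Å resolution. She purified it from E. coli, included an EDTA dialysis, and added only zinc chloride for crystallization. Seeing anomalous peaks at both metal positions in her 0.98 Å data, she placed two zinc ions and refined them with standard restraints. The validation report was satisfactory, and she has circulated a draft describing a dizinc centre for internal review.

Maps like hers are produced whenever an ion with appreciable anomalous scattering fills the sites, and at 0.98 Å that includes manganese. The enzyme can load manganese inside E. coli and keep it in both positions despite chelation and later exposure to zinc. The evidence shows only that this is possible, so her own crystal needs testing.

Satisfactory validation does not settle the matter. Zinc placed on manganese compensates for five surplus electrons with an occupancy around 0.8 or a raised B-factor, while restraints hide a bond difference of about 0.1 Å.

She should begin with an X-ray fluorescence spectrum, preferably after back-soaking away the zinc in the liquor. Emission at 5.90 keV reveals manganese, and emission at 8.64 keV reveals zinc.

The most important addition is a pair of datasets from a single crystal, at 0.98 and 1.305 Å, on opposite sides of zinc's 1.283 Å absorption edge. With Friedel mates kept apart, she should generate two anomalous difference maps, phased by the refined model and truncated alike. Peaks track occupancy multiplied by f″, so moving to the longer wavelength should multiply a zinc peak by roughly 0.5/2.5, or 0.2, and a manganese peak by 2.1/1.3, or 1.6. Something between may signal shared occupancy. Sulfur peaks, where detectable, provide a reference for differing noise.

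Because iron, cobalt, nickel, and copper would strengthen too, the spectrum must supply the name. Remaining ambiguity calls for bracketing another edge, such as manganese's at 1.896 Å.

She can then refine with the appropriate scattering factors, individual occupancies, and oxygen distances near 2.15–2.2 Å for manganese or 2.0–2.1 Å for zinc. Metal and ligand B-factors should be similar, with no residual peaks.

Should new data be unobtainable, she should weigh the metal peaks against sulfur, request elemental analysis, and present a tentative assignment. Neither route establishes which metal Caulobacter uses.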